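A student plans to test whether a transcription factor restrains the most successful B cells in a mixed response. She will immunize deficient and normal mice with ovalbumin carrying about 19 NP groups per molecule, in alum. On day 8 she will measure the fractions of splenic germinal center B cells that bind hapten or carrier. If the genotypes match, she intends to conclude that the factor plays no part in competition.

The fractions she measures arise as hapten-specific and carrier-specific cells compete within one response, and the number of haptens per carrier sets the balance.

**Question 1. Would matching genotypes justify her conclusion?**

They would not. Her conjugate leaves carrier binders at less than about one in fifty germinal center B cells, even in normal mice. A mutation that helps the winner has hardly any rivals left to displace.

**Question 2. What should she change?**

She should reduce the hapten load until both populations are plentiful. Around nine NP groups give a hapten-binding lead with a substantial carrier-binding minority, while around three reverse the order. Both genotypes should receive each conjugate in separate groups. For every mouse, she should record both frequencies, their ratio and germinal center size.

**Question 3. How should she interpret the ratios?**

A shift toward the same specificity with both conjugates calls for a count of naive precursors. If deficient mice instead lean further toward hapten with NP9 and further toward carrier with NP3, she should take that as support for the factor restraining dominance.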